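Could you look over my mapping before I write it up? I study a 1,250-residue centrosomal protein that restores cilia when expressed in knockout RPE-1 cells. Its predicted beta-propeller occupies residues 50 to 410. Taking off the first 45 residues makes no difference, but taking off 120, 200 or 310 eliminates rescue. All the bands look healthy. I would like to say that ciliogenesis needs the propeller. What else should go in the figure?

The figure needs a protein with no propeller left. Your inactive constructs all carry an incomplete ring, which could misfold and disable the rest while giving a healthy band. Deleting further may restore cilia. There is too little evidence to say how likely that is, so test it directly.

1. Check the predicted boundary, then make deletions ending near 410, 420 and 435. These are your priority.
2. Express the propeller half separately for comparison.
3. Count enough cells to distinguish weak rescue from empty vector. Score constructs even if they look mislocalized.
4. Plot background-corrected rescue, as a percentage of full length, against endpoint. Confirm any rebound in independent lines.

If cilia return, report that the propeller is dispensable in these cells and state any reduction. It may still matter in animals. If all complete deletions fail but accumulate and bind a known partner, your claim is much stronger, and conserved surface residues are worth changing to alanine. For now, write that these truncations abolish rescue and that the requirement is unresolved.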